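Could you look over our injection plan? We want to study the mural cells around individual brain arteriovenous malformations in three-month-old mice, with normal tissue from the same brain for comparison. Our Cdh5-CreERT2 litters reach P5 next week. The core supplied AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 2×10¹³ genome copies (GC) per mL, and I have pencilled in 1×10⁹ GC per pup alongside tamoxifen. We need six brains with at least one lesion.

Cut the dose about thirtyfold, to 3×10⁷ GC per pup. That should give around two lesions and let the mice grow up. Your pencilled figure looks modest beside gene-delivery doses, but a lesion needs only a rare initiating event. Expect close to 60 per brain at that level, with reduced survival and less unaffected tissue.

Using PBS with 0.001% Pluronic F-68, dilute your stock 1:100, then 1:20, then mix three parts with seven parts diluent. This makes 3×10⁹ GC/mL. Inject 10 µL retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously at that sitting. Cre-positive controls get empty vector and tamoxifen.

Treat next week's litters as a pilot of 1×10⁷, 3×10⁷ and 1×10⁸ GC, because the supporting data are sparse and your core's titre may read differently. Record survival to three months and search entire brains, since lesions can be just 300–500 µm wide.

If 80% survive and 85% have a lesion, six brains will take nine Cre-positive pups. Add a few spares.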